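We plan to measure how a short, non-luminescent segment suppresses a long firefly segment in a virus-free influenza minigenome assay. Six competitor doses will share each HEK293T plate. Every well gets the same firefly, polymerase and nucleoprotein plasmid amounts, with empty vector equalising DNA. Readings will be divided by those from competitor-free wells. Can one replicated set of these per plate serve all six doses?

Everything here will be reported relative to a reference, which causes trouble if that reference responds unexpectedly to the variable under study. On exon arrays, for instance, an overestimated change in a whole gene makes its exons look differently spliced.

In minigenome work, the danger arises when polymerase is increased without nucleoprotein. Firefly expressed alone drops, probably through nucleoprotein shortage, so competition can look milder even as output falls.

That requires the treatment to reach the reference wells. Here only the competitor varies, and those wells contain none. Their recipe is the correct comparison for every dose, so a lower ratio means less firefly light. Use one replicated reference set on each plate, divide each dose's mean by that plate's reference mean, and plot the fractions against competitor dose.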